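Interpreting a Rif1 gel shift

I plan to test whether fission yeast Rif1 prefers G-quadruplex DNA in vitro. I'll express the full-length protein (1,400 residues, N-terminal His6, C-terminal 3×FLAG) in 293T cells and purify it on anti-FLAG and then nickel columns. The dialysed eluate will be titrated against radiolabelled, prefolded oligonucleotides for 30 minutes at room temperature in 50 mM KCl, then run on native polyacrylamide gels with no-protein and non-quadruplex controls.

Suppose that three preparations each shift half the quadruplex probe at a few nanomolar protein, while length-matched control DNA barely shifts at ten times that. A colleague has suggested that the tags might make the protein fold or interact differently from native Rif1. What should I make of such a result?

The gel reports only that something has slowed the labelled DNA, so I would first ask whether you could get this result if Rif1 had no preference at all. 293T cells contain quadruplex binders such as nucleolin, but one would have to survive two different affinity columns. At a rough 1% contamination, it would be present at only tens of picomolar at your midpoint, requiring both exceptionally tight binding and very little probe. That is unlikely with a clean preparation, and an anti-FLAG supershift would readily confirm whose complex it is.

Your colleague's concern would require the tags to create the selectivity. Both are short and sit at the ends of a very large protein. The acidic FLAG tag is a poor candidate for binding DNA, and His6 is mostly uncharged at ordinary binding pH. They might alter affinity modestly, but misfolding would more likely weaken binding or cause indiscriminate aggregation, which would also trap your control DNA.

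I would take the result as good evidence that Rif1 prefers quadruplex DNA in vitro, by more than tenfold over this control. Report the few-nanomolar midpoint as an apparent affinity for tagged recombinant protein. You don't need an untagged preparation to draw that conclusion.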